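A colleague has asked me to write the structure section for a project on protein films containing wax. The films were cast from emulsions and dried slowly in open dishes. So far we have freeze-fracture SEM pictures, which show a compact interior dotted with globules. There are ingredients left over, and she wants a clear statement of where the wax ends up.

What do these pictures actually tell me? Some wax is inside. But a metal-coated break mostly reveals its shape, and I could look straight across a boundary between wax and protein without noticing it. I need contrast that follows the lipid.

First I'll dye the wax with Sudan III, then emulsify and cast exactly as she did. I'll keep some dyed emulsion at the drying temperature for the full drying period or longer. A colored cap would make me suspicious.

The deciding observation comes next: cross-sections under differential interference contrast, near 200×. I'm looking for concentrated dye along either boundary. It's tempting to watch only the top, but the dish side can have a band too, possibly the thicker one. A film without lipid will show me what an ordinary optical edge looks like.

After that I'll mount separate pieces face up and face down for SEM at around 1000–2500×. Wax might form a porous crust or unevenly coat protein particles. One field could miss it, so I'll take several.

Last, I'll measure contact angle, gloss and water vapor permeability against the plain film. A duller, less wettable, less permeable film would fit surface wax, though texture and the lipid's chemistry could also explain it. I won't take comfort from a missing wax carbonyl signal in surface infrared, since that can happen despite layering.

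Bands together with globules will go down as partial stratification with some dispersed wax. I'll reserve "dispersed" for color across the whole depth, backed by the surface checks. Until then, my draft will say that globules were seen and no layers resolved, with enrichment at either face still possible. It will claim nothing about emulsion stability.

I should stay open-minded. Support for this concern is slim and qualitative, and small droplets, emulsifiers or quick drying might keep wax in place.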